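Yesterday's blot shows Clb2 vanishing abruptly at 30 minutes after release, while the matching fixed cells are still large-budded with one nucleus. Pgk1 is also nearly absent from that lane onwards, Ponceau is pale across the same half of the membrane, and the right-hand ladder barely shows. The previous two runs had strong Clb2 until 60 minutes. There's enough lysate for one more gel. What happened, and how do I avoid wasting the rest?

This is almost certainly a failed transfer across half the membrane. Clb2 degradation wouldn't take Pgk1 with it, and bad lysates wouldn't fade the ladder. Large-budded cells with one nucleus should still have plenty of Clb2, as in your earlier runs.

The likeliest cause is poor contact from tired sponges, trapped air or an unevenly closed cassette. Next is low buffer in the tank or a partly dry semi-dry stack, followed by incomplete membrane wetting or a dirty or warped electrode. If you kept the gel, stain it with Coomassie. Extra protein left on the pale side confirms poor transfer, although an empty gel doesn't exclude it.

Before using the remaining lysate, I'd do the following:

1. Reimage the old membrane with the strong half covered and a longer exposure. You may see Clb2 persisting, though you shouldn't quantify it.
2. Run a practice gel with ladder or expendable lysate across its full width, and transfer it in the same apparatus.
3. Use fresh buffer, springy sponges and fully soaked papers. Wet PVDF evenly in methanol first (buffer only for nitrocellulose), roll out each layer, and check that the stack is snug and, in a tank, submerged.
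4. If Ponceau is even, run the real samples the same way, with the settings that worked before. If that side is still pale, borrow another apparatus and retest.
5. Stain the real membrane with Ponceau before blocking, and keep the gel in transfer buffer meanwhile. If a patch has failed, you may still recover protein onto a fresh membrane.

Keep the samples frozen until the test passes. Since Clb2 was strong before, consider loading half as much to buy yourself a second attempt. Probe Clb2 first and then Pgk1, or use two fluorescence channels, because they run close enough to make cutting between them risky.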